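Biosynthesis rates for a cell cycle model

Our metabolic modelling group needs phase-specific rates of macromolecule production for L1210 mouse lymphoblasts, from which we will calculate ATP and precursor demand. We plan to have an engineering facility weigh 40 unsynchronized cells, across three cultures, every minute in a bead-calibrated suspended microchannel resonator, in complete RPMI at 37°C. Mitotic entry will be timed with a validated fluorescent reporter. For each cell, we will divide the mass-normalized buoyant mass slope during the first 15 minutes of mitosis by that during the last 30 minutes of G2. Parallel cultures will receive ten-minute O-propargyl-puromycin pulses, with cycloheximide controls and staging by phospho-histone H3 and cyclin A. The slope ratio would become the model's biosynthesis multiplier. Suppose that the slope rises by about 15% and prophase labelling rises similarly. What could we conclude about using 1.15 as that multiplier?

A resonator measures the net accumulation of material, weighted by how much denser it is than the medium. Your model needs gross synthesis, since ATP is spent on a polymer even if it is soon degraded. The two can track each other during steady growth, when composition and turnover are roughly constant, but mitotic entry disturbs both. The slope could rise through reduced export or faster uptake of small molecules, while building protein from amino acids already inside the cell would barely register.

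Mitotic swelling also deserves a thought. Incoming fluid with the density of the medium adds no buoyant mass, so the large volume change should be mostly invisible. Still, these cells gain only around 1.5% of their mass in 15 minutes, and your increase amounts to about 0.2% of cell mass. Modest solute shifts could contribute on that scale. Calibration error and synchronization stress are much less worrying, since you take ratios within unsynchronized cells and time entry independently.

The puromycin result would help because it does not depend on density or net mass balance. But would a similar rise tell us where the extra mass came from? Labelling reports activity on ribosomes, and that could increase using amino acids already in the cell while incoming solutes steepen the slope. Swelling and the change in translation would share a starting time, so their agreement could be coincidental. Since only about 0.2% of cell mass needs explaining, the whole excess remains at risk of being a swelling effect.

The way to separate them is to remove the swelling and leave translation running. Have the facility weigh cells with vehicle or with EIPA, which inhibits the sodium and proton exchange that drives mitotic swelling. Verify by volume that the dose works, and repeat the puromycin pulses under it, because a drug that also lowered translation would settle nothing.

Until then, 1.15 is a ratio of buoyant mass gain and is not established as a biosynthesis multiplier. If the inhibited ratio falls to about one with labelling intact, assign the excess to swelling. Give the model the inhibited ratio for net production, keeping translation and turnover as separate terms.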